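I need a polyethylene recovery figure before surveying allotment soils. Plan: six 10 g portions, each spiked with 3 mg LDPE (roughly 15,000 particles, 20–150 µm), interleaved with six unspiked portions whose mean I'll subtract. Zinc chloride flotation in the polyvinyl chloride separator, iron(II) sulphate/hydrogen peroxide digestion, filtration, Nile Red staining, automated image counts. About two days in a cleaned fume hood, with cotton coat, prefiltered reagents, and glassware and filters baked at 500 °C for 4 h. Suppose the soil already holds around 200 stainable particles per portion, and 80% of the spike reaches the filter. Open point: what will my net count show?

LDPE, at about 0.92 g/cm³, floats readily in zinc chloride, survives temperature-controlled peroxide digestion and stains well with Nile Red. The dye also marks other hydrophobic particles, so each raw count includes recovered spike, native particles and anything picked up during processing. Subtracting the unspiked mean removes whatever the two sets share.

Could fragments shed by the PVC separator inflate the result? They could float and stain, but spiked and unspiked portions alternate through the same apparatus, and 3 mg of LDPE in 10 g of soil won't change the abrasion. Shedding therefore subtracts out. Even a mismatch of 150 particles, most of the native background, would shift recovery by only one percentage point.

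The spike contributes 0.80 × 15,000 = 12,000 particles. Spiked portions should read around 12,200 and unspiked portions around 200, with any procedural background added to both. My net count should be about 12,000 particles per portion, giving a recovery of about 80%.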